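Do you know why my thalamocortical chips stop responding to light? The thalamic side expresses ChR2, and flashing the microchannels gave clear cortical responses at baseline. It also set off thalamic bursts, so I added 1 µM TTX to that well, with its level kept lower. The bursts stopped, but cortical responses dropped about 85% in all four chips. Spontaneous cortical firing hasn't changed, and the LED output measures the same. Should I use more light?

I wouldn't add light yet. My best bet is that TTX entered the channels, which can happen even with that well kept lower. ChR2 still depolarizes blocked axons, but spikes can't reach the terminals. Unchanged cortical firing only argues against TTX in the cortical well.

The other possibility is that much of your original response came from the thalamic bursts. Flashing the channels sends spikes both ways, recruiting thalamic cells that then drive cortex again. The remaining 15% may be the direct response you wanted.

Compare your existing recordings before and after TTX:

- If the first 15 to 20 ms of the response collapsed, suspect axonal block. A smaller volley on channel electrodes, if you have them, would support that.
- If the early response is preserved and only later firing is lost, you removed the burst contribution. Use that early window as your readout.

On the next chip, replace TTX with 10 µM NBQX and 50 µM D-AP5 in the thalamic well, which should suppress synaptically driven bursts while sparing conduction, even if some seeps into the channels. Keep that well's level about 2 mm lower and recheck it between blocks. Aim 2 to 5 ms flashes at the cortical end of the channels, every 15 seconds. Thalamic bursts should vanish while the early cortical response persists. If it fades, check for blockers reaching the cortical well.

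If bursts persist, return to TTX, titrating up from 20 to 50 nM while watching the early response, since low doses may still affect the axons. Once that is stable, run a light intensity series.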